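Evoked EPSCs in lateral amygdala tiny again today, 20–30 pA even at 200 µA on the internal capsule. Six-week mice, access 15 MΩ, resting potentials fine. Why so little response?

My best bet is that you are reaching too few intact thalamic fibres, through either electrode placement or the slice itself. Your access and resting potentials make the recording an unlikely culprit.

While holding a cell, move the electrode to the fibre bundles just medial to the dorsal lateral amygdala, within about 500 µm of the cell, with its tip slightly buried. Try two or three sites with 0.1 to 0.2 ms pulses. You should usually get 100 pA or more at -70 mV.

If that fails, stimulate the external capsule or about 100 µm from the cell. A large response there points to severed thalamic fibres. Try another rostrocaudal level, patch deeper cells, and consider 350 to 400 µm slices or a horizontal cut next time.

If responses are tiny everywhere, suspect current delivery. Check the isolator's battery, range and pulse width, and swap the electrode. Passing 200 µA through a 10 kΩ resistor should give 2 V on an oscilloscope. A fine glass pipette can exceed the isolator's voltage limit, so use a low-resistance bipolar electrode.

If delivery is fine and spontaneous EPSCs are scarce too, make fresh ACSF with 2 to 2.5 mM calcium and about 1.3 mM magnesium, and flush the lines of any leftover blockers.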